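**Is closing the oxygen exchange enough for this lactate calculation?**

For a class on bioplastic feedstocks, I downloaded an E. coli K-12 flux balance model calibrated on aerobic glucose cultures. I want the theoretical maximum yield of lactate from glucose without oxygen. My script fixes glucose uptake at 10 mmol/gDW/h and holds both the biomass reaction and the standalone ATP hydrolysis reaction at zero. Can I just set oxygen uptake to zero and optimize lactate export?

**Best answer**

Close oxygen uptake and maximize lactate export, just as you propose. Divide the export flux by 10 to get moles of lactate per mole of glucose. Carbon balance caps this at two. If you get less, check that the model can dispose of the ATP made by glycolysis, by leaving the hydrolysis reaction's lower bound at zero and opening its upper bound.

Aerobic calibration causes trouble when you predict anaerobic growth. The combined growth-associated and non-growth-associated maintenance comes to roughly 70 mmol ATP/gDW/h for fast aerobic cells, whereas fermenting cells need roughly 20, with little dependence on growth rate. A growth prediction would need both terms replaced. Reports from different groups are mixed, so you would also check that fit against your own secretion measurements.

Your script charges neither term. Zero biomass flux removes the growth-associated cost, and the hydrolysis reaction carries no compulsory flux. The aerobic fit therefore cannot affect your answer, and there is nothing to refit. Run it and report the result as a stoichiometric ceiling.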